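When components behave differently, their total can look ordinary while one changes drastically. Plants given extra copies of their own vitamin B1 genes may show nearly normal total transcript, although their free vitamin rises greatly. The native copies are probably turned down, offsetting the added ones. A researcher trusting the total would discard a productive line as silenced.

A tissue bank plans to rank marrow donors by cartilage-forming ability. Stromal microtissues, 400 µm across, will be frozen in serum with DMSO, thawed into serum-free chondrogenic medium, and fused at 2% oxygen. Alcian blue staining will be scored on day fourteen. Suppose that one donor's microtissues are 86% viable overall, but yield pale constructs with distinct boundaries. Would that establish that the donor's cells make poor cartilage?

Like the transcript assay, the viability score merges two sources, so it may be falsely reassuring. The surface corresponds to the added genes, whose change goes unseen, and the core to the native ones. The core need not compensate, however, because it simply outnumbers the surface. At this diameter, 86% is what would remain if every cell in the outer 10 µm died. The bank could reject a good donor for damage done in handling.

Such damage is a recognised risk of thawing directly into serum-free medium, presumably because the osmotic pull of protein vanishes abruptly. Dead surfaces become persistent seams with little glycosaminoglycan. Before ranking anyone, thaw another 1 mL vial into 10 mL of warm, DMSO-free medium containing 90% serum. Step down through 50% and 10% serum for five minutes apiece, then wash into serum-free medium. Check the surfaces by confocal live/dead imaging, and include never-frozen controls, since even carefully washed stromal constructs may remain slightly paler.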